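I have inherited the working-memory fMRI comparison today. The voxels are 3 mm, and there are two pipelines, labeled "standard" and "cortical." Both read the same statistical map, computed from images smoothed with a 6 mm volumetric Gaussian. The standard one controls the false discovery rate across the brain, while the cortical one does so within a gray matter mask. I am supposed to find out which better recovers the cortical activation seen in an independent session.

The mask enters after smoothing has finished. I would worry if it restricted the kernel itself, since that leaves fewer voxels to average at a given width, and lighter smoothing could then pass for an anatomical gain. Here each cortical voxel has identical weights and identical noise in both pipelines, so there is nothing to equalize. Only the set of tests and the resulting threshold differ. I will keep 6 mm, calculate Dice against the independent session over the same cortical voxels, and report the paired differences across participants.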